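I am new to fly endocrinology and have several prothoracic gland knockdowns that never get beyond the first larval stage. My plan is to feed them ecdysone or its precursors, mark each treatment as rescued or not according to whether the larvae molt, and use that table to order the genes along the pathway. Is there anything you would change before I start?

Replace the yes-or-no table with the highest stage attained just before controls pupariate. A pathway that is weak throughout can often manage one molt on extra cholesterol or 7-dehydrocholesterol, so your table would place genes too far upstream.

For each precursor, divide its gain over vehicle in third-instar fraction by ecdysone's gain, after checking that ecdysone works well. Normal development on cholesterol points to sterol supply. A sharp transition to full rescue identifies the last limiting step. Rescue that improves compound by compound suggests widespread enzyme reduction, pending expression measurements.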